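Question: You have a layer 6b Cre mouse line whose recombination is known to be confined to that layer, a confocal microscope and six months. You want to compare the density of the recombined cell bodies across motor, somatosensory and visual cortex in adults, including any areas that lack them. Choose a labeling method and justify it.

Model answer: Stray recombination in other layers is the familiar objection to a reporter cross, but is excluded here.

Scoring empty areas raises a subtler issue, because weak signals can sink into background and pass for absences. A bacterial regulator mapped at one inducer dose can thus seem to lack DNA binding sites that appear at a higher dose. Ai14 can similarly show layer 6b's thalamic axons and miss its callosal ones, probably because they are thin and scattered. Excluding a projection therefore takes strong unilateral viral labeling, with both tract and target searched.

Here, though, the objects are cell bodies, which fill brightly even when isolated. Cross the line to Ai14, sample matched sections from each area, and count red somata per unit volume.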